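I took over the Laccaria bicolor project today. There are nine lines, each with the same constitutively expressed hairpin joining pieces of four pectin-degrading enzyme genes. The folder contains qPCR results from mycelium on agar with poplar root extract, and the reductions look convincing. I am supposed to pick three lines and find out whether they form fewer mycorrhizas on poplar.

I will count mycorrhizas on roots, so I need knockdown measured in roots. Extract cannot stand in for a living partner, where a silenced gene might rebound beyond wild type. That is known from a few pathogens, and I must check it in this mutualist.

Before picking, I'll inoculate three plants per harvest with each line, wild type and empty vector. At early contact and established colonization, I'll assay the four genes individually, using fungus-specific references and stage-matched wild type on roots. Those values decide my ranking. If one gene always escapes, I'll redesign or leave it out of my claim.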